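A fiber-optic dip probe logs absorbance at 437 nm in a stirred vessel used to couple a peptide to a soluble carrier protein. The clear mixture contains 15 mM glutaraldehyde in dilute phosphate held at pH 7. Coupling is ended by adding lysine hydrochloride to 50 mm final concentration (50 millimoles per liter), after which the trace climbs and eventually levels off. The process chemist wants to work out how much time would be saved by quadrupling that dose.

The lysine is a hydrochloride, so quadrupling it adds 150 mM chloride. Blanked absorbance tracks colored product, giving A(t) = A∞X(t), where X is apparent conversion. As X approaches one, information about speed disappears. Earlier, X reflects both amine, which accelerates coloration, and salt, which apparently retards it. Thus 200 mM can fall behind even 20 mM.

This balance is poorly characterized, so record traces spanning 20–200 mM, and isolate salt's effect using 50 mM plus 150 mM NaCl. Take A∞ from the high doses' common plateau, maximize A(t)/A∞ at your deadline, and confirm by aldehyde assay.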